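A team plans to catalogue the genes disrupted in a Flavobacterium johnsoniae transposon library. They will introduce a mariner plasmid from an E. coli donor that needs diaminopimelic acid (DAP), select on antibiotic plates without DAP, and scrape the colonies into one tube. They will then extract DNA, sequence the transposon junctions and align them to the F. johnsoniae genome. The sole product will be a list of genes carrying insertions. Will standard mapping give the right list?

We can work out the answer by following each kind of DNA from the tube to the list. Scraping collects everything on the agar, so allow that the tube holds both recipient mutants and some donor material.

A junction read starts in the transposon end and continues into whatever lies beside it. In a recipient mutant, that flank is Flavobacterium chromosome. In an intact delivery plasmid, it is vector backbone. If the transposon has hopped within a donor cell, it may be E. coli chromosome. Thus:

Junction reads = recipient flanks + plasmid flanks + donor chromosome flanks.

Now align those flanks to F. johnsoniae. It belongs to a different phylum from E. coli, and under ordinary stringent alignment the plasmid and donor flanks do not map. Only the first term remains. The other two use up some sequencing capacity but add no genes to the list.

Compare this with a measurement that has no such filter. When germ-free mice receive a Bilophila wadsworthia library made with MFDpir, E. coli can appear in their stool DNA, plausibly from donor that persisted through selection. A host response carries no sequence identifying the species that caused it. Such an experiment therefore calls for testing the inoculum and animals, and for confirmation with a pure inoculum if E. coli is found.

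Here the only output is a set of positions in the recipient's genome, and the ordinary procedure follows directly:

1. Keep reads containing the expected transposon end.
2. Trim transposon and adapter bases.
3. Align the flanks to F. johnsoniae, retaining unique, high-quality matches.
4. Collapse matches into insertion sites and apply the usual minimum read support.
5. Intersect those sites with the gene annotation.

The team should run this standard pipeline and report the gene list, with no added purity experiment.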